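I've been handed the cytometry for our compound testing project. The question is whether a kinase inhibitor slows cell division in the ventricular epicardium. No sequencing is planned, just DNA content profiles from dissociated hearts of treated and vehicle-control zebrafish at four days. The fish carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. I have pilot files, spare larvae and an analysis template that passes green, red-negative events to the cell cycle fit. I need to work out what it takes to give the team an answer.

My first concern is which cells reach that fit. With these reporters at this age, some ventricular epicardial cells are dimly mCherry-positive. The template drops them, so its profile probably leans toward the outflow tract. I could miss a ventricular effect, or mistake a change in regional mixture for a change in division. The evidence behind this is slim and the signal's cause is unknown, so I'll check our own fish.

1. I'll reset thresholds with nonfluorescent and single-color hearts, then display mCherry for every live green singlet.
2. Before excluding anything, I'll image intact four-day hearts from both groups with enough sensitivity for weak red. I'll count green-only and double-positive cells by region in single confocal planes, since projections blend epicardium with the muscle beneath.
3. If those cells are epicardial, they go into the fit. This is the decision that matters most. Only red, EGFP-negative cells will count as cardiomyocytes.
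4. I'll estimate what the template costs. With V ventricular cells, O outflow tract cells and a fraction f of ventricular cells rejected, the outflow share moves from O/(O+V) to O/[O+(1−f)V], assuming equal recovery. Hypothetically, losing half the ventricular cells would turn a quarter into 40%.
5. I'll record each sample's double-positive fraction and match ventricular coverage where feasible, checking that I haven't just selected larvae that barely responded.
6. I'll compare that fraction with my imaging counts. Real doublets can masquerade as cells with replicated DNA, so I'll also sort a test batch and look for enriched postnb, wt1a and aldh1a2, with low sarcomeric transcripts relative to cardiomyocytes. Those markers establish identity but cannot tell me the region.
7. Because the wider gate still admits outflow tract cells, I'll cut that region away before dissociating hearts for the final runs.

Any numbers already produced with the template get labeled as tcf21-positive epicardium, probably enriched for outflow tract and only partly representing the ventricle.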